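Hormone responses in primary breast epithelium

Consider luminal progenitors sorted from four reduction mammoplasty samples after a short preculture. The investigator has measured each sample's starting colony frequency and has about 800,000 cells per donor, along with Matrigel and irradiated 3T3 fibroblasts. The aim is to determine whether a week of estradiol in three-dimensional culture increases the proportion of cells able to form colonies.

The customary design puts fibroblasts in the gels for support, but they raise progenitor frequency by themselves. Against this inflated control, a roughly twofold hormone effect can shrink to a gain of little more than a tenth.

Instead, seed 50,000 progenitors alone on 50 µL of growth factor-reduced Matrigel per well of a 96-well plate. At this density they can persist for two weeks. Use phenol red-free materials throughout. After seven days with pituitary extract, withdraw it and give seven days of vehicle, 10 nM estradiol, 500 nM fulvestrant, or both drugs. Then assay all arms identically on feeders, dividing colonies by epithelial cells plated. Fulvestrant should cancel the gain.

Verify signaling in spare, hormone-deprived gels by measuring PGR, GREB1, H19 and ESR1 at 24 hours, with an optional sample on day seven. Although PGR usually rises, unchanged PGR and TFF1 are insufficient grounds for discarding a culture.

The evidence is limited and laboratories disagree, so check that your own vehicle wells stay near their starting frequency.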